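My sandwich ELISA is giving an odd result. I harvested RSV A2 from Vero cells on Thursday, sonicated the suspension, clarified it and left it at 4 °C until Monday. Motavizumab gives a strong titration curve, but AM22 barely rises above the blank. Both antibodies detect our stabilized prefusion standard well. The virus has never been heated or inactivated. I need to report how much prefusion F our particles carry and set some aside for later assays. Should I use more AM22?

This pattern arises when F remains present but has refolded. Motavizumab recognizes both conformations, whereas AM22 needs the prefusion one. Sonicated stocks often start low, and a weekend in the fridge removes nearly all the remainder. Your standard shows that AM22 works, so adding more will not help.

Start again with a harvest at about 60 hours. Scrape, clarify cold, omit sonication and assay straight away. Confirm that your capture antibody competes with neither detector. For each, select an absorbance on the linear portion and calculate standard concentration × sample dilution factor at that reading. Report the AM22 value over the motavizumab value, and compare neighboring harvest times this way.

Fix the portion for later assays on harvest day, since fixation only holds what remains. Bracket 0.05% formaldehyde, with an untreated control, for 12–24 hours at room temperature. The window is only thinly documented, so locate yours and use its midpoint, requiring a high ratio with total F retained. Dialyze against 550 mM sodium chloride, keep at −80 °C, test inactivation separately and remeasure after storage.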